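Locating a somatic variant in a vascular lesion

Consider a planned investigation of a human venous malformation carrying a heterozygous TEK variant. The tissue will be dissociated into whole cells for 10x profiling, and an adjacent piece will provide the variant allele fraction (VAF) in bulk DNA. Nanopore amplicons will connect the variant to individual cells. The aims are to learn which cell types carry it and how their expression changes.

Assigning long reads to cell barcodes and taking a consensus produces genotypes, but does not show that their total is plausible. In nuclei from some brain malformations, this procedure can call severalfold more mutants than bulk DNA predicts. Whether whole cells or TEK behave likewise is unknown, so build the comparison into the experiment.

Begin with unfragmented cDNA and amplify a product containing the barcode, UMI and variant site. Sequence the same pool on Illumina at about 50,000 read pairs per cell. Form a permissive set of reads with matching barcodes, and a strict set in which each UMI must also occur in the Illumina data for TEK. Genotype them independently, for example with scMosaicHunter, and allow for many cells receiving no call.

The central step is to calculate, for each sample and set:

Expected mutant fraction ≈ 2 × VAF × mean(1 − 0.5^n).

Here n is the number of UMIs covering the site in each genotyped cell, and the alleles are taken to be equally expressed. Tissue sampling and uneven capture shift the figure, as when the cells expressing the target are also its main carriers, so look for severalfold departures.

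When both sets fit, continue. When either is far too high, or verified negative cells receive mutant calls, first try raising the read and UMI support thresholds. If only the permissive set is high, require expression findings to hold in the strict set. If the strict set is high, measure VAF again and run verified variant-free material. If calls are low, regard cells showing only reference reads as uncertain. Should VAF be unavailable, work provisionally from strict calls.

A cell type should not serve as a negative control on lineage expectations alone. When unexpected carriers survive strict calling, whether immune cells here or microglia in brain tissue, check their DNA, ideally one nucleus at a time, before removing them.

Finally, identify carrier types from the strict set, leave those with few genotypes undecided, and use the permissive set to compare expression only within the carrier types.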